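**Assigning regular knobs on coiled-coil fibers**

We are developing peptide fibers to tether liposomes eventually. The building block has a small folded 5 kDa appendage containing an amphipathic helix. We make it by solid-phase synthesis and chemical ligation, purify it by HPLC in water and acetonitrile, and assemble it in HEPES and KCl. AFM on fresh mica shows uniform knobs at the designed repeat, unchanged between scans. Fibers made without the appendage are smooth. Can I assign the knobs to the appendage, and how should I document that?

**Best answer**

Assign the knobs to the appendage, and support that with the usual measurements of spacing and size.

This reasoning becomes unsafe when a membrane-binding protein is purified from cells. Such a protein can apparently retain host lipid through extensive washing, and a deletion then removes both a domain and its cargo. Each construct needs a direct lipid test in that case. Your material was chemically synthesized and assembled in buffer and salt, so it has never met a membrane or a lysis detergent. There is no reason to add lipid extraction or detergent stripping.

I would document the assignment as follows.

1. Confirm the identity and purity of both peptides from their intact masses and analytical HPLC traces.
2. Image both under the same conditions, using low force, more than one tip and independently assembled samples. Include a buffer-only surface, and rotate the scan direction to check that the knobs follow the fiber.
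3. Draw height profiles along well-separated fibers. Report the distribution of distances between knobs alongside the designed repeat.
4. Estimate the volume of a knob above the fiber backbone. Protein occupies about 1.2 nm³ per kDa, so expect about 6 nm³ per appendage, multiplied by the number of copies at each repeat. The tip will broaden such small objects considerably, so allow for that and trust heights more than widths.
5. Check that the fibers lacking the appendage have the same backbone height as the complete ones. This helps show that the deletion removed the knobs without changing the underlying assembly.

If those measurements agree with the design, show the two constructs side by side on the same height scale. Your caption can say that the knobs are assigned to the appendage on the basis of their periodicity, their dimensions and their absence from the shortened peptide.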